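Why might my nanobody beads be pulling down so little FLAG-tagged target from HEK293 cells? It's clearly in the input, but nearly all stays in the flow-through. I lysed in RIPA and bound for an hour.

My best bet is RIPA, since its SDS and deoxycholate can weaken nanobody binding. Assuming the beads are anti-FLAG, check these in order:

1. The buffer is too harsh. Lyse in 50 mM Tris pH 7.4, 150 mM NaCl, 1 mM EDTA and 0.5% NP-40 with protease inhibitors, without DTT, or dilute existing lysate fivefold in detergent-free buffer.
2. The beads are saturated or binding slowly. Try less lysate with 25 µL slurry, rotating for 2 to 4 hours at 4°C.
3. The tag is poorly accessible. Move it to the other end, add a linker or use 3xFLAG, checking which formats your nanobody accepts.

Compare both buffers on a little lysate, alongside a known FLAG-tagged control. If only the control binds, suspect your tag. If nothing binds, try fresh beads or M2 resin.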